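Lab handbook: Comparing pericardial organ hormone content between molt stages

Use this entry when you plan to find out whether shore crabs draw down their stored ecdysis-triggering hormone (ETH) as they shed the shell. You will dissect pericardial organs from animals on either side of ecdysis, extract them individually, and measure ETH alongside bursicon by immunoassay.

1. Before extracting, confirm that each organ is whole, especially the bars beside the branchiocardiac veins. Most ETH boutons lie there, and losing them is the likely reason incomplete organs can assay so low.
2. Discard incomplete organs by appearance alone, because discarding low readings could erase real depletion.
3. Trust bursicon as a recovery control only if removing those bars lowers it in step with ETH. It is abundant in the ventral trunks, where ETH is sparse.
4. Calculate depletion only with verified organs at both stages. Otherwise, list the amounts recovered, however steady bursicon looks.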